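Receptor inhibitors are meant to reveal what cells do without a signal. But a dose of LDN-193189 that silences the messengers SMAD1/5 after one growth factor only dampens them after another, possibly because a neighbouring receptor contributes. The pathway can then look less important than it is.

Mouse fibroblasts carrying large T protein are often treated as lacking the damage regulator p53. Severe, sustained damage nevertheless induces p53's targets, probably because the protein is merely restrained. By different routes, both experiments retain an activity that their interpretation assumes is gone.

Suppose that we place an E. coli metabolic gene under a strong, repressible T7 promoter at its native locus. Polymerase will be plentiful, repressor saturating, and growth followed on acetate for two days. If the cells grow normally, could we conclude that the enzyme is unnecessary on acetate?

That inference substitutes suppression for removal. Whenever a little activity goes a long way, the outcome can seem independent of something that it requires. The repressor stands where the drug and large T stood, and residual enzyme might support full growth. We could wrongly dismiss a necessary gene.

Repressed T7 promoters do leave a residue, and more repressor won't eliminate it. Empirically it equals δx, where drive x is polymerase level divided by the core's activation constant, and δ is particular to the repressor and operator arrangement. A strong core with plentiful polymerase is the worst combination.

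Using a reporter, measure background without polymerase and fit a competitive-binding model with a free activation exponent and this added term. Titrate repressor to its plateau, where δ = (floor − background)/x. The repression parameters then carry over to weaker cores or lower polymerase levels, so choose a design with tenfold or a hundredfold less drive and repeat the growth test. Call the enzyme unnecessary only if a deletion strain also grows.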